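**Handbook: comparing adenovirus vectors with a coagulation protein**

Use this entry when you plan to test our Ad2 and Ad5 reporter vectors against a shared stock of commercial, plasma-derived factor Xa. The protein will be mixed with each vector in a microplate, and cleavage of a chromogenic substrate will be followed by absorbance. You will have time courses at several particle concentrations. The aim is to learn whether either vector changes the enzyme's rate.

Plasma-derived factor X can interfere with SPR binding measurements on certain immobilized adenovirus types, possibly through traces of Xa. For that work, pretreatment with the inhibitor GGACK is a reasonable precaution to test. Here, Xa activity is the very thing being measured, and inhibiting it would remove the signal. Run an ordinary enzyme assay.

1. Exchange both vectors into the same assay buffer, because differences in salt, calcium or storage additives can change enzyme rates.

2. Measure particle concentrations after the exchange and prepare matching dilution series, so that losses during handling don't distort the comparison.

3. Make one working dilution of Xa, following the supplier's instructions. Confirm that rate is proportional to enzyme concentration in this range, so that either an increase or a decrease can be seen.

4. Lay out replicate wells of enzyme with each vector dilution, along with enzyme in buffer alone. The latter defines the reference rate. Spread the conditions across the plate to limit position effects.

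5. Include substrate-only wells and wells containing vector and substrate without enzyme. These reveal spontaneous hydrolysis and any background from the particles.

6. Bring the plate to the assay temperature and give every mixture the same preincubation, since both temperature and timing affect activity.

7. Add substrate and begin reading promptly at its specified wavelength. Take slopes from the early, linear part of each trace, before substrate depletion matters.

8. Subtract the matching blank slope from each rate, and divide by the blank-corrected rate of enzyme alone. A ratio of one means that the vector has no effect under these conditions.

9. Repeat with independently prepared dilutions to estimate variability. Report the ratios and their uncertainty for each vector, using the active enzyme as supplied.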